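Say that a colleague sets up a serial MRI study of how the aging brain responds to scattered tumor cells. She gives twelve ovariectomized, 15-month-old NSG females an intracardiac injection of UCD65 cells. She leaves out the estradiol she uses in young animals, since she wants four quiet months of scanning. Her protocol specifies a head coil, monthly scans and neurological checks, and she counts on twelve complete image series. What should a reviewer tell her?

The usual approach is to predict a line's behavior from its hormone needs in young mice, and here that badly underestimates disease. UCD65 metastasizes in aged NSG females without added estradiol and progresses similarly without ovaries. About four fifths can be expected to develop brain lesions, although these advance more slowly than in young supplemented animals. Essentially all will have growth elsewhere, which head scans will largely miss.

The most important revision is to watch the whole animal. She should use 500,000 luciferase-labeled cells, delivered to the left ventricle, and add bioluminescence imaging, reading head and body separately against tumor-free mice. Systemic burden needs its own humane endpoint, beside neurological deficits, 15% weight loss and trouble eating or drinking.

Before booking the scanner, she should follow small unsupplemented groups of aged and young ovariectomized mice for three to four months. Greater growth in the aged group means using that group's rates for planning. Equal or greater growth in the young means age may not be needed for growth. No disease in either calls for testing the cells in young mice given estradiol.

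Twelve complete series from twelve mice is also unrealistic, as old age alone removes a fifth to a half of a group. Enrollment should be the number of affected survivors wanted, divided by the product of survival and incidence among survivors. For twelve with brain lesions, 12/(0.65 × 0.8) rounds up to 24.

To attribute anything to aging, she needs ovariectomized mice under 12 weeks, with and without estradiol, alongside unsupplemented aged mice with and without ovaries. MRI findings should be backed by blinded lesion counts from one hemisphere, using six sagittal H&E sections, 20 μm thick and 300 μm apart.

The reviewer should ask her to resubmit this as a study of progressive brain and body metastasis.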